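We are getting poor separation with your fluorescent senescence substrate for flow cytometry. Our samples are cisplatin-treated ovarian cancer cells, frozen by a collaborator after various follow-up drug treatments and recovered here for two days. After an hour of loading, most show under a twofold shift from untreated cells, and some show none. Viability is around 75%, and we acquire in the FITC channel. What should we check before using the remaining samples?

First check whether freshly treated, never-frozen cells give a clear shift. My leading suspicion is the sample history: large senescent cells can be lost during freezing and recovery, while thaw stress raises the signal in controls. The follow-up drugs may also have removed senescent cells or altered their lysosomes, so ask which were used. A day of bafilomycin A1 can suppress SA-β-gal staining for a week after washout in cells that otherwise still look senescent. Other lysosomal inhibitors might do the same, so check any such samples by cell size, p21 and EdU before reading a missing shift as clearance.

Using the same line, compare untreated cells with cells given your collaborator's cisplatin regimen, or 100 to 250 nM doxorubicin for 48 hours, about a week after treatment. Freeze and recover a portion of each, and stain parallel wells with X-gal. If only the fresh cells separate, freezing is responsible. If X-gal is convincing but fresh cells barely shift, look at loading and acquisition. If neither assay works, check induction, and ask whether the collaborator confirmed senescence before freezing.

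For loading, high background in untreated cells is the usual problem. Keep them subconfluent and match cell numbers per volume. If your substrate is C12FDG, try 100 nM bafilomycin A1 for an hour, followed by about 33 µM substrate for one to two hours at 37°C. Keep this pH adjustment brief and identical across samples. Other formulations may already include pH adjustment or need buffer without CO2, so follow their insert. Try a fresh aliquot at half, standard and double concentration, then keep washed cells cold and dark and acquire promptly.

At 75% viability, you need a far-red dead cell dye, since leaky cells lose signal. Widen the scatter gates so that you keep the large cells, and run an unstained tube for every condition, because cisplatin-treated cells are often more autofluorescent in FITC. Compare background-subtracted medians and inspect the bright tail, which can reveal a positive minority.

Hold the remaining vials until the control works, then test one cisplatin-only and one untreated vial after two and four days of recovery, watching for overgrowth. If freezing is the cause, have your collaborator stain fresh cells, or send fixed cells for EdU or Ki-67 and lamin B1 analysis.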